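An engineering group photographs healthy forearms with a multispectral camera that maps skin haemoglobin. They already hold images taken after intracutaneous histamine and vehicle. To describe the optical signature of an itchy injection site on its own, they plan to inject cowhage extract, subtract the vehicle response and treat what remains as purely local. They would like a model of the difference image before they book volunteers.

Write the change at an injected site as S = P + L + F, where P is the response to needle and fluid, L is the agent's local effect and F is axon-reflex flare. Vehicle supplies an estimate of P, so subtraction leaves approximately L + F. This represents L only when F is negligible.

F depends on recruitment of mechano-insensitive C-fibres, whose branches dilate vessels far from the stimulus. Even a minority appears sufficient. Cowhage spicules largely miss these fibres, but injected extract recruits some, probably by reaching deeper. The reddened area grows roughly tenfold, so F would dominate the proposed map, whichever camera recorded it.

To make F small, inject agents that mainly excite mechanosensitive fibres. Use 50 µL of β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. Slight erythema from BAM8-22 belongs to L and is acceptable.

The evidence is limited and comes from perfusion imaging. Pilot both agents with this camera, confirm itch, and set the boundary for spreading redness from the vehicle and histamine images.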